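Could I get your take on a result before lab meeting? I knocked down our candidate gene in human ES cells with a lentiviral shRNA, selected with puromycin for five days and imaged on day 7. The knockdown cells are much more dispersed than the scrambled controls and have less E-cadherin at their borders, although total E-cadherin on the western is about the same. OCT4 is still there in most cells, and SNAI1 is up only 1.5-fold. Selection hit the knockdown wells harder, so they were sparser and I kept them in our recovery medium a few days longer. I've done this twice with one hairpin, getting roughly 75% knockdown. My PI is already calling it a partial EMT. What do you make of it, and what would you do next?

I wouldn't call it partial EMT yet, because the knockdown cells were also sparser and spent longer in recovery medium. Does that medium contain Y-27632 or another ROCK inhibitor? If so, that's my leading explanation. hES junctions depend on ROCK keeping myosin II active, so sustained inhibition can reversibly scatter the cells and reduce junctional E-cadherin without necessarily changing total protein or OCT4. Check the dose and coating too, since on Matrigel colonies can hold together at 10 µM Y-27632 and loosen at 20 µM. Low density and selection stress can also contribute, and 1.5-fold SNAI1 is weak evidence.

The quickest test is to give scrambled cells the same recovery schedule at the same sparse density. Alongside that, replate both lines at matched densities, with and without inhibitor, and image 48 to 72 hours after withdrawal. Score the fraction of OCT4-positive cells with linear E-cadherin at shared borders. If the controls scatter too, or the knockdown cells compact again while still knocked down, it was the handling.

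If the difference persists, rule out an off-target effect with a second hairpin or CRISPRi, ideally plus an shRNA-resistant rescue. Match viral titres as well, since the extra death could reflect poorer transduction, hairpin toxicity or a real need for your gene. Then check N-cadherin, vimentin, SNAI2, ZEB1, NANOG and Brachyury to distinguish EMT or early differentiation from an adhesion defect.

For lab meeting, I'd say: "Knockdown cultures are more dispersed, with less junctional E-cadherin, but density and medium differed, and I'm testing those next."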